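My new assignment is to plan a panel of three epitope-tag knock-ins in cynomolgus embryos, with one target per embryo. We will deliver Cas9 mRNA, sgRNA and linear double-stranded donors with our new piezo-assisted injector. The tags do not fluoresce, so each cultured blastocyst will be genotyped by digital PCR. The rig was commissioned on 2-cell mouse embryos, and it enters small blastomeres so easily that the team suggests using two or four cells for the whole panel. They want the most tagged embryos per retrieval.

Easy access to blastomeres tells me nothing about how they repair a break. These are still cynomolgus embryos receiving Cas9 mRNA and a linear donor, so I should expect zygotes to work best, two cells much less well and four cells least well. Neither the piezo drive nor the PCR readout gives me a reason to expect the mouse advantage, and being nearer monkey genome activation does not recover it.

I can see why four targets sound better than one. For independent cells, the chance of a positive embryo is 1 − (1 − p)^n, where n is the cell number and p is the success rate per cell. However, p can decline with stage by more than the additional cells make up for.

The panel will therefore use zygotes. Pronuclear checks start around six hours after sperm injection, and embryos showing two receive 1–3 pl. Each target gets its own solution of donor with roughly 800-base arms (100 ng/µl), Cas9 mRNA (100 ng/µl) and sgRNA (50 ng/µl).

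Further improvement should come from steering repair. POLQ drives microhomology-mediated end joining, which uses up breaks that could have taken the tag. I will knock it down transiently by including CasRx mRNA (100 ng/µl) and four guides to its transcript (50 ng/µl each).

For each target, siblings will be allocated to POLQ or control guides over three or more retrievals, with comparisons made inside each retrieval. I need quantitative RT-PCR for the knockdown and sequences from both junctions, particularly since leftover donor could give a PCR signal. Arrested embryos stay in the denominator when I calculate tagged blastocysts per embryo injected.

My proposal should admit that the timing advice has a narrow basis, applies only to cultured embryos and leaves the knockdown's genomic safety unsettled. Blastomere injection can join the panel if it proves better than a parallel zygote group on this rig.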